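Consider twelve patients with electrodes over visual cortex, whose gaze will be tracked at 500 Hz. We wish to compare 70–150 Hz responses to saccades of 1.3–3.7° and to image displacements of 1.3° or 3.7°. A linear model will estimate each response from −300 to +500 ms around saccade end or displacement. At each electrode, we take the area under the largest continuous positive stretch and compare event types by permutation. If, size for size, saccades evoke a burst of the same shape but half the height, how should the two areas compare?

A burst of the same shape and half the height should have half the area. Aligning to saccade end could upset this if the burst is actually tied to saccade onset and gets displaced or smeared. However, saccades of 1.3–3.7° last only about 20–35 ms, so the response would shift earlier by that much and blur by roughly 10 ms. That is small beside a burst lasting a hundred milliseconds or more, well inside an 800 ms window. Shifting also leaves area unchanged, and slight blurring essentially preserves it. The simple expectation holds: for matched sizes, the saccade area should be about half the displacement area.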